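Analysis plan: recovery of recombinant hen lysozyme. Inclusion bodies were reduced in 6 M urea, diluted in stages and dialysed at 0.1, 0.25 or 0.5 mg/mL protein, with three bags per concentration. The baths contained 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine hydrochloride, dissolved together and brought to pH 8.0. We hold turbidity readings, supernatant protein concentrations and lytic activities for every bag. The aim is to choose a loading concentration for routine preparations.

Refolding yields depend on the pH the protein actually experiences, which an additive can change. Arginine free base at 50 mM lifts dilute phosphate from pH 8 to roughly 10–10.5. That alkalinity may help prevent aggregation, so adjusting the finished buffer can remove part of the benefit. Recipes using the free base therefore warrant a comparison of titrated and untitrated portions.

Our baths contained the hydrochloride, which produces no such rise. Setting the pH last was appropriate, and we will analyse the bags as an ordinary concentration series at pH 8.0.

The primary outcome will be total activity recovered per milligram loaded. For each bag, we will multiply supernatant activity per millilitre by recovered volume and divide by the starting protein mass. We will report individual values and the mean for each concentration.

Turbidity at 340 nm, soluble fraction and specific activity will be secondary outcomes, since dissolved lysozyme may still be misfolded. We will adopt the concentration with the best activity recovery, preferring the higher loading where differences fall within the variation between bags.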